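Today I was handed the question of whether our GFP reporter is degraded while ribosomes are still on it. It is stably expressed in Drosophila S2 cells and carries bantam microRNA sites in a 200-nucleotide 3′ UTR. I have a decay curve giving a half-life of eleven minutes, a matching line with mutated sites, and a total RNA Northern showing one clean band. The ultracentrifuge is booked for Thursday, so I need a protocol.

Ordinarily I would freeze the ribosomes and harvest, but that leaves transcription topping up the full-length pool. Intact RNA would dominate the blot, and I could mistake faint fragments for none. I need to stop new synthesis first and catch the existing molecules partway through decay.

The wait matters most. The full-length fraction remaining is roughly 2^(−t/half-life), so eleven minutes leaves half, whereas forty-four leaves about 6%. One half-life between drugs is a loss I can afford.

1. I will add actinomycin D to 5 µg/mL at time zero, with no prior treatment to slow elongation.
2. At eleven minutes, I will add emetine to 100 µg/mL to prevent runoff, leaving the first drug in.
3. At twenty-one minutes, I will harvest and lyse in hypotonic buffer with 0.2% Triton X-100.
4. I will clear the extract and fractionate it on a 15–40% sucrose gradient.
5. I will blot RNA from each fraction and probe the 5′ and 3′ parts of GFP separately.

If a nuclease follows the ribosomes from the 5′ end, I should find shortened polysomal species that only the 3′ probe detects. The mutated line should give far fewer.

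I also need to confirm that actinomycin D leaves the polysome absorbance trace unchanged. In another flask, I will replace emetine with harringtonine at 2 µg/mL for five minutes. A shift to lighter fractions would indicate that sedimentation depends on active translation.

These timings rest mostly on qualitative evidence from a single reporter. I will therefore include a five-minute interval and an emetine-only sample, then keep whichever condition gives the best ratio of fragments to intact RNA with a readable signal. Since I am enriching fragments deliberately, I cannot use their intensity to estimate decay rates or steady-state abundance.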